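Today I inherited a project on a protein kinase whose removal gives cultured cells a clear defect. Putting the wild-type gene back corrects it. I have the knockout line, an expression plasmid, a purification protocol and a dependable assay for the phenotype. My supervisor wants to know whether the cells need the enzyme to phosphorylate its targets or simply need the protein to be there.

Most people would make one kinase-dead mutant, confirm expression and priming, and take failed rescue as proof that activity matters. But a folded, primed protein can still lose conformation-dependent functions. In PKCα, D463N weakens ATP binding more than 1,000-fold and changes behavior in cells, whereas D463H, no more active, weakens it about 100-fold and matches or exceeds wild type. My answer could depend on which substitution I happen to order.

Above all, then, I need at least two inactive substitutions beside wild type and empty vector. I will be wary of the ATP-binding lysine, since changing it can disturb priming as well.

I also need ATP and ADP affinities. A thermal shift at one concentration can make even a weak binder look fine, so I will titrate by microscale thermophoresis, using 50–100 nM labeled full-length protein in 10 mM MgCl₂ and halving the nucleotide stepwise from millimolar levels. Without saturation, I will report a lower bound on Kd.

Would the difference matter in a cell? Neglecting ADP, occupancy is [ATP]/([ATP] + Kd). For an illustrative 5 µM wild-type Kd and 2 mM ATP, those two affinity losses give about 29% and 80%, respectively. That might explain the divergence, though it is unproven.

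The cell evidence is mostly from one overexpressing glioma line, and other groups' findings are inconsistent, so I must check regulation myself without assuming histidine is best. For PKCα, I would give 500 nM PMA for 0, 4 and 24 hours and follow dephosphorylation, degradation and partitioning in 1% Triton X-100. I will adapt that to my kinase and trust the mutant closest to wild type.

Then I will assay every construct at equal protein levels. Any rescue by an inactive mutant makes catalysis dispensable here, though I will check at endogenous expression for excess effects suggesting a bypass. If all fail, including a normally regulated one, I will seek corroboration with an acute inhibitor, knowing that ATP competitors also affect conformation. If I manage only one mutant and it fails, I will report both explanations as open.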